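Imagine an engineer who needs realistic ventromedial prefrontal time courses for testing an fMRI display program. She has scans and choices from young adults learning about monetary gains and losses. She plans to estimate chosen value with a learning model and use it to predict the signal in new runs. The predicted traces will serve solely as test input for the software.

Chosen value rises with confidence, and in young adults rating confidence during monetary gain and loss learning, ratings predict ventromedial prefrontal viewing activity better. This matters when a researcher claims that the region represents value.

The engineer only needs predicted traces, and chosen value supplies them whichever quantity the tissue tracks. She needs no ratings. She should modulate the viewing regressor by chosen value, convolve it with the haemodynamic response, fit it alongside the other task regressors, and apply the coefficients to the new runs as planned.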